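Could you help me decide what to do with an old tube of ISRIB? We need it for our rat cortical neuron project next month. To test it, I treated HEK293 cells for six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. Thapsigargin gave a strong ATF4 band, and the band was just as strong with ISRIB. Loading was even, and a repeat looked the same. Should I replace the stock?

Yes, suspect the stock or its dilution. Persistent ATF4 can be misleading in primary rat cortical neurons, where ISRIB at these doses can partly restore translation while leaving ATF4 nearly intact, although a PERK inhibitor suppresses it. Your lysates came from HEK293 cells, however, and working ISRIB should block their ATF4 induction. The usual reading of your blot applies, and ordinary troubleshooting will do.

1. Check the concentrations and dilution arithmetic for both compounds. Too little ISRIB or much stronger stress than intended could each explain the band.

2. Inspect the old tube for precipitate, since undissolved material lowers the delivered dose. Prepare a fresh stock in DMSO and make sure it dissolves fully.

3. Plate HEK293 cells at equal density for five conditions: vehicle, 100 nM thapsigargin, and thapsigargin with either 500 nM old ISRIB, 500 nM fresh ISRIB, or 2 µM of the PERK inhibitor GSK2606414. Match the DMSO throughout.

4. Harvest at six hours and blot equal amounts of protein for ATF4. Keep exposures below saturation and normalize to loading.

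5. Calculate the fraction reversed for each drug as (thapsigargin − thapsigargin with drug)/(thapsigargin − vehicle). A value near one means full suppression, and a value near zero means none. Confirm the result with another passage.

6. If fresh ISRIB works and the old solution fails, discard the old tube. If both work, an earlier dosing error is likely. If only the PERK inhibitor works, check the thapsigargin dose and the ISRIB powder. If nothing lowers the band, verify the antibody's specificity.

You need no translation assay or cell-type staining to settle this question. When the neuron project begins, measure both translation and ATF4 in those cultures, because evidence for their separation is thin and varies among laboratories.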